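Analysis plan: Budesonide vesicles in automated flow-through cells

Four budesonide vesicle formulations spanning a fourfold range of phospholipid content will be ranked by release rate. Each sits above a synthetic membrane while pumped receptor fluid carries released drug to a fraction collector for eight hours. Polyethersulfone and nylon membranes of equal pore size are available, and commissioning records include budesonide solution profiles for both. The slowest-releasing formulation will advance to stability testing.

Design. All four formulations and a solution matched in solvent and strength will be crossed with both presoaked membranes, with six replicates each. The highest-lipid arm is mandatory. Continuous flow does not prevent vesicles from associating with the membrane, so neither matching solution profiles nor a large solution-to-formulation ratio will count as qualification. Such association could itself enlarge that ratio.

Endpoints. Cumulative release will be Q = Σ(CᵢVᵢ)/A, using each fraction's concentration and volume and the exposed area. Regression of the linear region on √time will supply rate (slope) and lag (horizontal intercept squared). Retention will be assayed after cutting up each membrane and sonicating it in ethanol for 15 minutes.

Primary comparison. Each formulation's between-membrane rate ratio will be reported with a 95% confidence interval. Composition-dependent ratios beyond replicate variation, or rank reversal, will indicate membrane interference.

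Decision. A membrane with jointly lower rates, longer lags and higher retention will be excluded before any formulation advances. Fractions will also be assayed for lipid, because faster transfer could reflect vesicle passage or disruption.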